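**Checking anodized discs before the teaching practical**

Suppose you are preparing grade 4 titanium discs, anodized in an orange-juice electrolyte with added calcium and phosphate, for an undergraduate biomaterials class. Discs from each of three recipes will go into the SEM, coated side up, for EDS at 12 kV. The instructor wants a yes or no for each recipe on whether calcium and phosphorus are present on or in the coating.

Coatings of this kind need sectioning when they are to be ranked by near-surface Ca/P, since the ratio can come out several tenths higher face-on than in a polished section. This request asks only whether two elements are present. Face-on EDS answers that, so follow the ordinary procedure.

1. Mount each disc whole with good electrical contact, handling it by the edges. This limits charging and keeps fingerprints out of the spectrum.
2. Collect spectra from several separated areas. One field could fall on a bare patch or a stray particle.
3. Look for phosphorus near 2.01 keV and calcium near 3.69 keV. Peaks clearly above background establish presence, and the instructor's question counts either element whether it lies on the coating or within it.
4. Record each element as detected or not detected. Do not label the coating hydroxyapatite, because identifying a phase takes X-ray diffraction.
5. Pass every recipe that shows both peaks, and send its discs to the class uncut, since sectioning would destroy them without improving the answer.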